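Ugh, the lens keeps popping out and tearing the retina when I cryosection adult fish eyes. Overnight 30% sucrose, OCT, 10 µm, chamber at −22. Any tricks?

The easiest fix is to remove the lens, which is much harder than the tissue around it. After fixation, slit the cornea and lift the lens out with fine forceps without pressing on the eye. After sucrose, soak the eyecup in 1:1 sucrose and OCT for an hour, then fill it with OCT, chasing out any bubbles.

If you need the lens, nick the cornea and extend that soak overnight. Cut slowly at 14 to 16 µm and about −18°C with a fresh blade, orienting the block so the lens meets the blade after the retina you want.

For blocks already frozen, try those cutting settings and pick out the exposed lens with a cold needle, then backfill with OCT and refreeze. Tape transfer is the fallback for precious ones.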